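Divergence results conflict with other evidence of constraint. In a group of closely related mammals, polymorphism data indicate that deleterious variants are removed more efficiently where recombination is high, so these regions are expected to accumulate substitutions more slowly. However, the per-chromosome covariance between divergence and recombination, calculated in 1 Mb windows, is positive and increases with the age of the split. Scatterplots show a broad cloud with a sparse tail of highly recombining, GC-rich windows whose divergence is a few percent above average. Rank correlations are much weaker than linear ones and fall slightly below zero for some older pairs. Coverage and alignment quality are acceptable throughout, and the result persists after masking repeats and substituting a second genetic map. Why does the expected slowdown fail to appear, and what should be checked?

The likeliest explanation is that the GC-rich tail comes from chromosome ends, where faster substitution, probably partly through GC-biased gene conversion, hides a small slowdown in the interior. Covariance is sensitive to extreme windows, so a few percent of extra divergence there can reverse its sign. That also explains the weaker rank correlations. The expected slowdown is slight, because it applies only to weakly selected sites, while most of a 1 Mb window is neutral.

The reversal may not hold in every group, so check the following, in order:

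1. Plot divergence along each chromosome. If the tail windows are subtelomeric, plot covariance against split time separately for the whole chromosome and its middle half, varying the cutoff. A negative, declining interior covariance is the expected slowdown, though exon density or mutation rate variation could also produce it. If the tail lies elsewhere, drop the top 5% of windows by recombination, then separately by GC. If covariance stops rising or turns negative, the tail drives the trend.

2. Polarize substitutions with an outgroup and calculate rates per available ancestral base. Gene conversion predicts an excess of AT to GC changes, which should also segregate at higher frequencies than the reverse.

3. Test for higher mutation rates by masking CpGs and examining A/T and G/C swaps. A signal lost on masking implicates CpG mutability, while a rise in those swaps suggests generally elevated mutation.

4. Measure constraint directly, comparing nonsynonymous or conserved sites with nearby neutral sites, using only those swaps and pooling windows by recombination. This ratio should fall as recombination rises.

If the ratio stays flat, the variants behind the polymorphism signal may be too deleterious to fix anywhere. More efficient removal would then leave divergence unchanged, and both observations would hold.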